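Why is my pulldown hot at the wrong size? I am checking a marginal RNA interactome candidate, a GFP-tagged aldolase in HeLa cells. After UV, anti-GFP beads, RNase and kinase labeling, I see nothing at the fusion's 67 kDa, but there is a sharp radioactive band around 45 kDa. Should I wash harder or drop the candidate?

That band could be a minor RNA-binding form of your fusion. Probe the same membrane for GFP, exposing long enough to reveal faint species. If one coincides, confirm that the label needs UV and both signals need the tag. Score every species as background-subtracted counts over its own unsaturated GFP signal.

Because yours runs fast, exclude cleavage after lysis before claiming a subpopulation, even if it appears without UV. Try incubating the lysate, adding protease inhibitors and tagging the opposite end. The blank full-length protein may still bind RNA that labels inefficiently.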